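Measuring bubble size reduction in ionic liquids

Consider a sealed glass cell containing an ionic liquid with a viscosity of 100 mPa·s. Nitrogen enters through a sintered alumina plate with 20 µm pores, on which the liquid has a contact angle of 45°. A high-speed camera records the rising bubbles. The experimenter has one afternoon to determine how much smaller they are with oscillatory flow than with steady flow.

Ordinarily one would alternate modes to cancel drift, but here that understates the reduction. Oscillation probably draws liquid into the plate, leaving subsequent steady bubbles roughly 25–45% smaller for half an hour, possibly until drying.

Starting with a dry plate, complete every stabilized steady recording before any oscillation, including tuning. Then record oscillation for equally long at matched outlet flow. Calculate 1 − O/S from the oscillatory and steady number-mean diameters, checking against baseline drift. Since evidence remains limited, test for persistence with a final steady series, analyzed separately.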